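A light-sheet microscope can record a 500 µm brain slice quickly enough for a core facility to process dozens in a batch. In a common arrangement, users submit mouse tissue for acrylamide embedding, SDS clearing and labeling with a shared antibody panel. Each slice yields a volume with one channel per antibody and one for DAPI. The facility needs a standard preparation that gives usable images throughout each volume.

Set the SDS time by measuring how deeply every antibody in the panel labels after one, two and three days. Light-sheet imaging rewards transparency, which encourages long clearing, but no optics can recover a label that never bound. In 200 mM SDS at 37°C, slices of this thickness usually stain best within one to two days. Depth is already being lost on day three, with epitope damage the likely cause, although nuclei and surfaces may appear normal.

1. **Prepare.** Fix three brains in 4% paraformaldehyde (48 hours, 4°C), and embed slices in 4% acrylamide without fixative. Spares keep for months at 4°C in PBS with azide.
2. **Clear.** Distribute each animal's slices across the three durations. Supplement the SDS with 20 mM sodium borate and 20 mM sodium sulfite, at pH 8.5–9.
3. **Wash.** Use PBS containing 0.2% Triton X-100 for one day, then warm to 50°C for one hour. Never exceed 70°C.
4. **Label.** Incubate with 5 µg/mL antibody at room temperature for a deliberately short 18–24 hours. Use additional slices to test fixative in the gel, heating and incubation temperature, one at a time.
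5. **Measure.** Hold mounting and acquisition constant, and reslice each volume parallel to the tissue face. Segment every plane. Corrected signal equals the mean within the mask minus the mean beyond it.
6. **Rank.** Record both half-maximum depth and brightness, as epitope loss reduces antibody depletion and can flatter the depth score. Stained area is informative only for evenly distributed targets.
7. **Confirm.** Adopt improvements that cost no target much, and verify labeling at the midplane after a three-day incubation. Split the panel if necessary.

Agreement between laboratories is incomplete and the evidence covers few targets. Each facility should trust its own profiles and repeat them for thicker blocks, other organs or different clearing chemistry.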